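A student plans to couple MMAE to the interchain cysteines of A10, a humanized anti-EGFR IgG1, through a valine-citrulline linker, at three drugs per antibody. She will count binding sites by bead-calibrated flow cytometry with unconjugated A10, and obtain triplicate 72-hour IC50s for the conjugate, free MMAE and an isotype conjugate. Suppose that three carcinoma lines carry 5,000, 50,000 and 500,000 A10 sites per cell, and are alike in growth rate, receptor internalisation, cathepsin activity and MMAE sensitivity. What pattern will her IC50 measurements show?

Sites are counted with unconjugated A10, whereas killing depends on the conjugate, so the first question is whether both bind alike. Interchain cysteines lie at the hinge and the ends of the Fab constant domains, well away from the binding loops, and three drugs per antibody is a modest load. A substantial affinity loss is unlikely. Any small loss would apply to all three lines and would not reorder them. Likewise, bead calibration errors are largely shared and are small beside tenfold steps in site number.

The second question is whether delivery remains proportional to site number. With internalisation, cleavage and drug sensitivity alike, each line needs about the same number of bound conjugates for half-maximal killing. If that were, for illustration, 2,500, the required occupancies would be 50%, 5% and 0.5%. The lowest line could thus approach saturation before receiving enough drug. At the other extreme, roughly 5,000 cells with 500,000 sites each in 100 µL present about 40 pM of sites, so depletion could compress very low IC50s. Both effects alter the spacing without reversing the order.

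The conjugate IC50 should therefore fall as site number rises, being lowest at 500,000 sites, intermediate at 50,000 and highest at 5,000, although the steps need not be exactly tenfold. The 5,000-site line may show only partial targeted killing or approach the isotype curve. Free MMAE should give essentially the same IC50 in all three lines, roughly nanomolar or below, and the isotype conjugate should be uniformly weak, killing only at high concentrations.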